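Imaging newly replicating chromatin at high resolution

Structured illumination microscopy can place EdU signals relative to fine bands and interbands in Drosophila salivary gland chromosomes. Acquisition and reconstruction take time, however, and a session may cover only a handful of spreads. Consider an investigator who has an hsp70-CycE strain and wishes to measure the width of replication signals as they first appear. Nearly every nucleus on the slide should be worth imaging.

Give larvae that are almost ready to pupate a 30-minute pulse at 35 °C, and remove their glands 70–90 minutes after it ends. Natural S phases are largely over at this age, and induced ones begin within about 20 minutes of each other. The conventional 37 °C postpones and disperses entry, probably because transcription recovers unevenly, so signal widths would reflect differing times spent replicating. Better optics cannot correct this. Because support for these conditions is qualitative, confirm on an ordinary fluorescence microscope that early patterns predominate before booking a session.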